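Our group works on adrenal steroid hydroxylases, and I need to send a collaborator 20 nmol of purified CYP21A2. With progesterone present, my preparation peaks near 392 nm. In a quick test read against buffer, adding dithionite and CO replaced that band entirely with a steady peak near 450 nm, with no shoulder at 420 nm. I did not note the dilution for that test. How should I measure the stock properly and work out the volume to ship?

Use the standard CO difference assay. It undercounts when some enzyme stays ferric after dithionite is added, because ferric heme cannot bind CO. Another adrenal enzyme, CYP11B1, behaves that way even with saturating substrate, and calls for 5 mM Cymal-5 in place of steroid or a reading of the unreduced substrate complex at 393 nm. Your CYP21A2 lost its ferric band entirely in a spectrum read against buffer, so that problem is absent.

1. Dilute the stock to roughly 1 µM in the buffer you used for the test, with the same progesterone concentration. Write down the exact dilution factor, and prepare a matching blank without protein.

2. Scan from 350 to 500 nm in a 1 cm cuvette at room temperature, making sure that the solution is clear.

3. Mix in a few grains of fresh sodium dithionite and treat the blank likewise. Save the reduced spectrum as your baseline.

4. Bubble CO gently through the sample in a fume hood, avoiding foam. Repeat the scan until the peak near 450 nm stops rising. It should look like your test, with no separate band at 392 or 420 nm.

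5. Subtract the reduced baseline from the final scan, and read the differences at 450 and 490 nm.

6. Calculate the stock concentration in µM as (ΔA450 − ΔA490) × dilution factor / 0.091. This uses the usual difference coefficient of 91 mM⁻¹ cm⁻¹.

7. Repeat with a fresh dilution to check your pipetting, and average the values. Since 1 µM equals 1 nmol per mL, the volume to ship in mL is 20 divided by that average.

Label the tube with the concentration and buffer, and tell your collaborator which coefficient you used. The result needs no further correction.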